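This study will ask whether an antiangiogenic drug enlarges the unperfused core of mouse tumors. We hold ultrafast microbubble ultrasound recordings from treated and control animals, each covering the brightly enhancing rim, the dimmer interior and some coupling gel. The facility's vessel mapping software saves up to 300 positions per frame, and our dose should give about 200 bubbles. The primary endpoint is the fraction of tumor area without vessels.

Ordinarily we would measure empty area on the default maps, but rim echoes and clutter could exhaust all 300 positions, making a perfused core look avascular. We will therefore first repeat each reconstruction with only that ceiling removed, looking for coherent interior vessels above the gel background. These maps will be diagnostic only, since spurious positions could fill truly empty areas. The endpoint will come from data that are registered, clutter filtered and reduced by the background intensity standard deviation before unrestricted localization. We will confirm that the gel represents noise at tumor depth.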